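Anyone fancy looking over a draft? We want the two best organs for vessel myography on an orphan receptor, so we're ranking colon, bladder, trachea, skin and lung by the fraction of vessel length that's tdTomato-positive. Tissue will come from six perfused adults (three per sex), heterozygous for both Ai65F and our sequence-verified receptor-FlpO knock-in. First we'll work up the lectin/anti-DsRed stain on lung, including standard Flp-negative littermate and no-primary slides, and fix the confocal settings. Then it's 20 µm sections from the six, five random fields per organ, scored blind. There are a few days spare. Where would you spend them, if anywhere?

A sequence-verified knock-in, matched reporter dosage, both sexes and blind scoring leave little to improve in the animals, and six should do for picking out large differences. Perfusion removes much of the background from blood. Flp does record past as well as present expression, but that is tolerable for a shortlist that myography will go on to test.

The weaker point is that five organs are being compared while the negative is defined in only one. Skin has autofluorescent hair and sebaceous material, colon has luminal contents and immune cells that can bind antibodies, and trachea has cartilage and elastic tissue. Any Flp-independent reporter leak could also vary by tissue, and anti-DsRed would amplify it. In a 20 µm section, signal from neighbouring cells, such as the abundant smooth muscle of bladder or colon, can overlap a lectin-positive vessel and be scored as part of it.

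Clean lung controls cannot exclude any of this. Fixed confocal settings keep acquisition equal without making background equal, and a blind scorer will still count a convincing false signal. Because such an error would recur in all six mice, it could give a very consistent ranking that sends the myography to the wrong organ. No-primary slides alone would miss both leak and off-target primary binding, whereas fully stained Flp-negative mice carrying Ai65F capture those along with autofluorescence.

I would spend the spare days on the other four organs from the reporter-carrying, Flp-negative littermates already supplying control lung. Stain and image them identically, and mix them into the blind scoring so that each organ has its own false-positive fraction of vessel length. If those fractions are negligible beside the gaps between organs, keep the ranking as drafted. If an organ shows appreciable signal, set its positivity threshold against its own negative and rescore before choosing the top two.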